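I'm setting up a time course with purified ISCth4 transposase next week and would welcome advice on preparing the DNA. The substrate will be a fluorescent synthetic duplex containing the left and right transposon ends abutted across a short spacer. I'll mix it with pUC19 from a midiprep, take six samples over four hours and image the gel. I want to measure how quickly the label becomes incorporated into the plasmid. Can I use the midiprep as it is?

Yes, provided a quick gel shows that it is mostly supercoiled. Uncut plasmid causes trouble when ISCth4 transposase has to join two ends carried on that plasmid, a reaction detectable on linear donor but not on supercoiled donor. Your duplex already contains the junction, so you are measuring integration, and pUC19 is the target. This enzyme inserts preformed junctions much faster into supercoiled DNA than into linear DNA, so cutting would only slow your reaction. Include a sample without enzyme, keep the target supercoiled and run your six time points as planned.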